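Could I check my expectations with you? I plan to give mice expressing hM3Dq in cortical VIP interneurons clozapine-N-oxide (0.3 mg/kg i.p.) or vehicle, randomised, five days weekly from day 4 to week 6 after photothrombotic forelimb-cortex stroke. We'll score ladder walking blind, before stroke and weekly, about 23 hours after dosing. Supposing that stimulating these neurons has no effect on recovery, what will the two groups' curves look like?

Since your supposition removes any benefit of stimulating VIP neurons, the curves could separate only if the injection did something else, so it helps to follow the drug through to the ladder score. A 25 g mouse receives about 7.5 µg of clozapine-N-oxide. Most is cleared within hours, and little enters the brain unchanged. A small fraction becomes clozapine, which does enter and can bind native serotonin, histamine, muscarinic and dopamine receptors as well as hM3Dq. Your vehicle group doesn't share that exposure.

Could this alter recovery by itself? Even allowing roughly 5 to 10 percent conversion, the clozapine equivalent is only 0.015 to 0.03 mg/kg. Off-target behavioural effects are mainly a concern at clozapine-N-oxide doses of several mg/kg or more, around ten times yours. Repeated dosing would have to turn brief, slight occupancy of native receptors into a lasting motor improvement, which is unlikely. Drug-treated mice lacking hM3Dq would help you attribute a positive result, but I wouldn't predict a difference by this route.

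The next step is from brain to footstep, where residual drug could change walking speed or paw placement during the test. With half-lives of a few hours or less in mice, very little remains at 23 hours, and little accumulates between doses. The final score therefore reflects the lesion, spontaneous recovery and practice, with handling and injections shared by both groups.

I would expect two essentially overlapping curves. Both should start with few errors, show a clear rise in slips and partial placements of the forelimb opposite the stroke at week 1, and then improve partially over the next few weeks. They will probably level off somewhat worse than baseline by week 6, depending on lesion size. You should see an effect of time, with no consistent treatment difference or treatment-by-time interaction.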